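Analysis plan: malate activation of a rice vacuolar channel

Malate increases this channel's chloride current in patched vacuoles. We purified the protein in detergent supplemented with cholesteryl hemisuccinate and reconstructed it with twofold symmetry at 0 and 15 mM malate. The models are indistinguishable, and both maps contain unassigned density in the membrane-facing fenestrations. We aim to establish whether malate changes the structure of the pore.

The existing pair cannot answer this question, because both samples contain a possible malate competitor. The succinate of cholesteryl hemisuccinate (CHS) can engage ligand-binding arginines and may trap lipid-plugged states. We will inspect the fenestrations for sterols making that contact.

The primary comparison will use protein never exposed to CHS, imaged at both malate concentrations with all other conditions fixed. All four datasets will receive equally thorough classification in C1, masked around the pore and fenestrations, because twofold averaging blurs asymmetric lipids.

The main outcome will be the proportion of unplugged particles, supported by malate density and side-chain positions. Backbone RMSD is too insensitive for this purpose. We will measure radii with and without modeled lipids to separate plugging from protein constriction.

Unplugging in both new samples alike will be attributed to CHS removal, and additional unplugging with ligand to malate. The precedent is limited to one channel, so removal may change nothing, in which case we will proceed to bilayers and voltage. Meanwhile, we will report only that no malate-dependent change was detected in the presence of CHS.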